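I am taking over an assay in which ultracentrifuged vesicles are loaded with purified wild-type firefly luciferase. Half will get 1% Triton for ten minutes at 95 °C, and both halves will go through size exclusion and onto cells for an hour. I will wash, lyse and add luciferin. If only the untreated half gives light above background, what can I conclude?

I am relying on a destructive step to make a blank, and that fails wherever the detected feature is tougher than its carrier. With brief, warm Triton followed by CFSE labelling, cells can remain nearly as fluorescent as with untreated vesicles. Either surviving vesicles or aggregates might do that, because the dye needs only protein amines.

My readout has no such durable feature to draw on. Light requires folded, working luciferase, and this enzyme is inactivated far below 95 °C. Membranes cannot insulate it, and a clump of denatured protein makes no light, however well it elutes.

I can use the treated half as an ordinary inactive-enzyme blank. I will dose equal volumes, subtract its reading, and conclude that active luciferase from the untreated preparation became associated with the cells.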